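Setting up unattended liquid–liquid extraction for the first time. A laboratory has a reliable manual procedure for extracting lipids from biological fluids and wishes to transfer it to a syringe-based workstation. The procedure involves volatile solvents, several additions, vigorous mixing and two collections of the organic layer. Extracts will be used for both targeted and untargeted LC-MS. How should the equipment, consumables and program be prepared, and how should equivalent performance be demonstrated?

Keep the manual chemistry and ratios, and automate one step at a time.

- Use solvent-compatible gastight syringes, fume extraction, trays at about 4°C and glass vials, screened for leachables.
- Cap extraction vials with plain PTFE discs. Repeated piercing cracks PTFE/silicone septa, letting solvents such as MTBE extract siloxanes that can suppress ionization. Use a conical side-port needle to avoid coring, and process promptly because the discs do not reseal.
- Add internal standards first. Pre-wet the syringe, aspirate slowly and use an air gap to prevent dripping, then check volumes by weighing.
- Match the manual mixing, centrifuge if needed, and set needle heights for each collection 2 to 3 mm clear of the interface. Wash with strong solvent between samples.

Compare six pooled replicates per method on three days, with spikes before and after extraction and blanks taken through every puncture and mixing step. Aim for targeted bias and CVs within 15%, comparable untargeted coverage with feature CVs below 30%, and negligible carryover. Finish with a full-length unattended run to reveal leaks, evaporation or degradation.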